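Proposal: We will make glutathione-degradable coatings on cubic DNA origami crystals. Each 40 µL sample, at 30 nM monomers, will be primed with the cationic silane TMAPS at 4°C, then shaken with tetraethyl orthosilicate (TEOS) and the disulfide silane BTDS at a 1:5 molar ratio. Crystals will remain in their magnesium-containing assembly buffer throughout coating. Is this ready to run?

Review: The usual fear is that crystals collapse before they are coated, but keeping their magnesium addresses that. My concern is that two precursors go in together. When ingredients compete to build a solid, the faster can lay down its framework despite being outnumbered. TEOS probably does this ahead of the bulky BTDS, leaving a network with no disulfides to cut. You could spend your crystals on a permanent coating.

Although BTDS supplies about 91% of this blend's silicon, the product can resist glutathione. Experience differs between laboratories, so test the blend on a spare sample if you wish to keep it.

For the main batch, replace TEOS entirely and dose generously. After priming, add about 1.9 µL of undiluted BTDS, warm stepwise to room temperature over eight hours, and shake overnight. Compare samples given three hours with and without fresh 10 mM glutathione, then washed and held in magnesium-free EDTA buffer for at least three hours. Only the reduced sample should disassemble.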